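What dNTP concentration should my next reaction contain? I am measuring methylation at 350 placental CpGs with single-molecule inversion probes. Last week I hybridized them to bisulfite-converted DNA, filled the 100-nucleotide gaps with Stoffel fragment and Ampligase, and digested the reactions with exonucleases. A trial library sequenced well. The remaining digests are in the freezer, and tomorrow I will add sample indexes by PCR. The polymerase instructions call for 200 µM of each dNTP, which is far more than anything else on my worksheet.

The usual approach is to supply enough dNTP for the polymerase to work quickly, and its flaw appears during circle formation. When Stoffel fragment and Ampligase fill gaps on converted DNA, correct circles compete with empty and chimeric products, and more dNTP can give fewer inserts. That step is best started at 5–50 nM for 16 hours near 50 °C. Results differ between labs, so anyone setting up a new capture should check this with a sequenced titration.

Your samples, however, have already been ligated and digested with exonucleases. What each circle contains is settled, and the PCR nucleotide concentration cannot change it. Use the 200 µM in the instructions.

1. Thaw the digests, and confirm that the exonucleases were heat-inactivated so that they cannot destroy your primers.
2. Prepare the standard PCR mix with 200 µM of each dNTP and the recommended buffer and magnesium. Amplification consumes far more nucleotide than capture does. A 25 µL reaction at 50 nM holds just 1.25 pmol of each, enough for under 2 ng of DNA in total.
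3. Add indexed primers matching the probe backbone and the same volume of digest that you used for your trial. Include a no-template control.
4. Run the cycling program that worked before, keeping the cycle number just high enough for an adequate yield.
5. Purify the products, check their size, quantify them and pool them for sequencing.
6. Count the reads containing inserts and the targets covered in each sample. Concentration alone cannot show capture quality, because empty circles amplify too.
7. Collapse reads by molecular identifier before calculating methylation, so that PCR copies are not counted as independent molecules.

If a sample turns out to contain mostly empty circles, revisit its capture. Starving the indexing reaction would not restore the missing inserts.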